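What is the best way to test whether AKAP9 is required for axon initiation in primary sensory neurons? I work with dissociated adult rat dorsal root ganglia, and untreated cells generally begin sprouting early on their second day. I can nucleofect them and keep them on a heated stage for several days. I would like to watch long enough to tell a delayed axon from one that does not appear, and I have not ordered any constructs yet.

Most people would express the Golgi-binding piece of AKAP9 to push off the native protein, but that harms survival too much for a movie as long as yours. Cells that are dying never sprout, so they mimic the phenotype. Keep that construct for measurements at roughly 24–36 hours.

Order a BFP-marked CRISPR/Cas9 plasmid against AKAP9, ideally with two independent guides to test separately, plus a non-targeting version. Introduce it with membrane GFP straight after dissociation, keeping total DNA within 2 µg per million cells, and refresh the medium at two hours. Record from hour 24 to hour 64 at 10–20 minute intervals. Have someone unaware of the groups mark each first sustained axon. Your denominator, animal by animal, is the marked neurons that started bare and stayed viable. Make sure deaths are no more frequent than in controls.

Expect most controls to sprout and most knockouts to remain axonless. Protein should be down by 48 hours, though the supporting evidence is slim, so immunostain then to check your guides. This tests initiation only, and leaves elongation open.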